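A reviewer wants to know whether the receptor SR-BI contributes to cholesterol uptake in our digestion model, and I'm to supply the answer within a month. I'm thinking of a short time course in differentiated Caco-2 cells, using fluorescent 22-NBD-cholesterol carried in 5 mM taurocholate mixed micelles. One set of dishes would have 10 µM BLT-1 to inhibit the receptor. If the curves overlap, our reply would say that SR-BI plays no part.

I couldn't defend that reply. With these cells and micelles, NBD uptake is the same with or without BLT-1, even though uptake of 21-methylpyrenyl-cholesterol falls by more than half. Extra dishes would only make the overlap tidier.

So I need the pyrene probe, at 5 µM in both groups. Each dish gets a 2 mM taurocholate wash and lysis in 0.5% SDS. I'll quantify against standards diluted in lysate, exciting at 330 nm and collecting at 400 nm.

Could NBD stay as a control for passive uptake? Only after I test it with SR-BI knockdown and the cholesterol absorption drug ezetimibe. The picture changes from lab to lab: high-dose ezetimibe can suppress its uptake in Caco-2 cells, and losing SR-BI can do so in mouse macrophages.

My coauthor asks, "Does anybody actually know why the two dyes disagree?"

The reason isn't settled. Partial reliance of the pyrene probe on SR-BI is the best guess, but BLT-1 might be hitting something else. I'll order the probe today and include knockdown dishes, naming SR-BI in our reply if the drug's effect weakens there.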